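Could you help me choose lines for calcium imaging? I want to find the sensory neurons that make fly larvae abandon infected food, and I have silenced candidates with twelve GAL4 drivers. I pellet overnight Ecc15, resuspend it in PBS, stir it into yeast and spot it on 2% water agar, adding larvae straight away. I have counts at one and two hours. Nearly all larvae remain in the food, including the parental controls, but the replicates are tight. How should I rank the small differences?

Your parental controls stay in the food, and the food sits on water agar. That combination suggests there was little repellent to detect. Overnight Ecc15 is in stationary phase and seems to need nutrients from the plate to make its aversive cues, even when surrounded by yeast. This explanation is an inference, and the cues are unknown. Tight replicates would also occur with no cue, so rerun the screen before ranking anything.

1. Pour LB agar containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter.
2. Bring the overnight cells to OD600 200 in PBS and stir 100 µL into 0.5 g of yeast, about 500 µL. Suspension OD times suspension volume divided by yeast volume gives a nominal density of 40. Pilot 5 to 40 on the parental lines and keep a reproducible dose, expecting faster escape at 20 to 40.
3. Spot 100 µL per plate and wait 30 minutes at room temperature. That is long enough, although the minimum is unknown.
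4. Add at least 40 rinsed second instars, keep them dark, and count the fraction off the food repeatedly for at least 2.5 hours. Use triplicate plates in three independent experiments.
5. On LB agar, also test clean yeast, heat-killed Ecc15 and harmless E. coli, matching bacterial densities. Larvae should remain on each.
6. Test parental larvae with one live mixture on both LB agar and agarose. Most should leave on LB and almost none on agarose. Colony counts cannot replace this check, because living cells need not be making the cue.

Once the parental controls leave reliably, calculate each genotype's fraction off contaminated food minus its fraction off clean yeast. Prioritize lines that crawl normally but respond less than both parents. When you image them, take the stimulus from patches rested on LB agar too.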